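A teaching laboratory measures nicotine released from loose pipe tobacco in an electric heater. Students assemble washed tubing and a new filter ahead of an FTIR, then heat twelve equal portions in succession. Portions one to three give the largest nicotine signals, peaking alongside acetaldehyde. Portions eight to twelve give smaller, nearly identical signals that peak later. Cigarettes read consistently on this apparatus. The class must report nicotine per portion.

**Which portions should the class average?**
They should use one to three, where nicotine still accompanies acetaldehyde. Growing deposits probably absorb and slowly release nicotine afterwards, so the plateau understates delivery.

**Do the consistent cigarettes validate the later readings?**
No. Cigarette smoke can pass without the delay that heated-tobacco aerosol develops.

**How can they test this interpretation, which is unproven for pipe tobacco?**
They should wash the tubing, renew the filter and see whether the large, prompt peak returns. If so, they should collect replicates in short runs, cleaning between them.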